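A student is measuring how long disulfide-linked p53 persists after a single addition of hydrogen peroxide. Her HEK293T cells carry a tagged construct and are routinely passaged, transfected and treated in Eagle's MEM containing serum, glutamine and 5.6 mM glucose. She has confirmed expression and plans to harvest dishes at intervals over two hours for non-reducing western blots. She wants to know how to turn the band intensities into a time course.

Start by checking the glucose level during growth and treatment, because it can determine whether there is anything to measure. To see why, let C be the fraction of p53 in complexes, f the rate constant for their formation, and r that for their reduction. A simple model is

dC/dt = f(1 − C) − rC.

While peroxide lasts, C moves toward f/(f + r). If r greatly exceeds f, C stays near zero even though oxidation is occurring. Glucose feeds NADPH production and so plausibly raises r. That mechanism is unverified, and the evidence covers only overexpressed p53 in this line, but it would explain why cells raised at 25 mM glucose show almost no complexes, even when exposed in PBS. Such cultures need to be grown and treated at about 5.6 mM.

Her cells already spend the whole experiment, and their time before it, at 5.6 mM. High glucose cannot be masking her signal, and she should proceed as planned in her own medium.

The remaining steps follow from the model. As peroxide is consumed, f falls and C decays, so she should titrate the dose and place several harvests early. Untreated dishes supply the starting value of C. Diamide at roughly 200 µM shows that detection works, with a maximum near 15 minutes and little left at an hour.

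C must stop changing at harvest. She therefore gives the cells five minutes at 37°C in PBS with 100 mM N-ethylmaleimide and lyses them with 100 mM iodoacetamide present. Because C may be small, she immunoprecipitates p53. She runs each sample with and without reductant to establish which upper bands are disulfide-linked.

Using unsaturated exposures, she estimates C as the reducible upper-band intensity divided by total p53 intensity in the non-reduced lane. She subtracts the untreated value, plots the result against time, and records the glucose concentration in the legend.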